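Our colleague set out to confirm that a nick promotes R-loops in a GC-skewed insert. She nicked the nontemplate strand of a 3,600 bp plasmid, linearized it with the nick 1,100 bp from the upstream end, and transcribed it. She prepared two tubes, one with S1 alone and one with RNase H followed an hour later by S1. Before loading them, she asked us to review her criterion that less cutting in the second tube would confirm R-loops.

That criterion suits intact DNA, but here it could reject real R-loops. The hybrid protects the template, so S1 alone should mostly clear the slow R-loop smear without breaking molecules. Meanwhile, the cut nontemplate strand can peel away and pair internally, apparently as ordinary hairpins. RNase H then opens a single-stranded gap, and cleavage increases.

The most important revision is to add the enzymes together. Nobody knows how long these gaps last, and her hour's wait could lose the signal. She should check predicted flap folding, establish near-complete nicking, and find an S1 amount that hardly touches nicked, untranscribed plasmid. She then needs sixteen reactions, covering the presence and absence of nick, transcription, RNase H and S1.

On a native gel, the upstream product should be sharp at 1,100 bp. Variable hybrid ends should spread the downstream product around 2,300–2,400 bp. Both should be prominent only with all four factors, and much DNA should stay whole. Before blaming inactive RNase H for any cutting, she should test whether it eliminates the S9.6 supershift.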